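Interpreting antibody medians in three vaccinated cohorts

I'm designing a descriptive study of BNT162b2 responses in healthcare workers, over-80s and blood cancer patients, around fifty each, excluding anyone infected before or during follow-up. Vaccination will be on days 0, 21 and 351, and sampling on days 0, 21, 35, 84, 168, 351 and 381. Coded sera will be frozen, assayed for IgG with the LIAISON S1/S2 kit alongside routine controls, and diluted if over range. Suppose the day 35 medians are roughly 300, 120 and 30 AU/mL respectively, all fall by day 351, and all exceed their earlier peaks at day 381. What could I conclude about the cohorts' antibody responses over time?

Every sample is measured with the same kit, over-range sera are diluted, and infected participants are excluded, so the medians are comparable measures of vaccine-induced binding IgG. A trimeric spike assay would give different units and might detect more weak responders. To change the overall picture, though, it would have to reverse gaps of 2.5-fold and fourfold between neighbouring cohorts, or the direction of change within them. That is unlikely, because both formats detect largely overlapping antibodies against the same vaccine antigen, and their readings generally rise and fall together.

You can conclude that the typical two-dose response was highest in healthcare workers, intermediate in over-80s and lowest in blood cancer patients, at about a tenth of the healthcare workers' level. Antibody levels waned in all three cohorts, and the third dose raised each median above its earlier peak. Report these as anti-S1/S2 IgG levels, with interquartile ranges and the proportion seronegative, so that the variation among individuals is visible too.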